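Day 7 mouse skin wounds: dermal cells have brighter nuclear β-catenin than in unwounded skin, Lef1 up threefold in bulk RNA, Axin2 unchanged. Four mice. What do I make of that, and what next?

That could be Wnt activation in a subset of dermal cells, but doesn't establish it. Flat Axin2 doesn't rule it out, because bulk RNA dilutes a local response, and wounds lack the Axin2-rich hair follicles of intact skin. Equally, Lef1 could rise simply because the cell mixture has changed, since T cells and some fibroblasts express it. Wounds are also rich in TGFβ, which can raise Lef1 and whole-cell β-catenin in cultured fibroblasts without activating Wnt transcription. That varies between systems, so it needs checking in skin. Brighter nuclei can also reflect autofluorescence or cytoplasmic signal in plump wound fibroblasts.

I'd next run RNAscope for Axin2 and Lef1, with Pdgfra to mark fibroblasts, on sections from the same mice. Score wound bed, edge and distant dermis separately, using follicles as an internal positive control. Both transcripts rising in the same fibroblasts would support local activation, whereas Lef1 alone there could reflect TGFβ, and Lef1 outside them points to composition. On adjacent sections, repeat β-catenin with PDGFRα, CD45 and a secondary-only control, and measure confocal nuclear and cytoplasmic intensity blind. If both rise but the background-subtracted nuclear:cytoplasmic ratio per cell doesn't, you have accumulation without nuclear enrichment.

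Meanwhile, test Nkd1, Notum and Ptprc in your remaining RNA, and check that your reference genes are stable after wounding. Four mice is a reasonable start if they agree, so plot paired values and count each mouse as one replicate.

If RNAscope isn't available, do qPCR on sorted PDGFRα-positive, CD45-negative cells. Add days 3 and 14 to the next cohort in case you missed the peak, and save fibroblast-specific β-catenin deletion until you know which cells respond.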